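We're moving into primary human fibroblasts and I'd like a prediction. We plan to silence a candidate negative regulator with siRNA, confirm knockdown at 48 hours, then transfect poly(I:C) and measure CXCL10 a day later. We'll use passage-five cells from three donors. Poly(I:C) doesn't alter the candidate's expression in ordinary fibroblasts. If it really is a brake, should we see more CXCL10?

You should if it stays depleted and the response has room to rise. But your last look at the target comes just before the cells receive a major disturbance. Whenever a disturbance can erase the experimental difference, an earlier check can't vouch for the final samples, and the error runs toward finding nothing.

For you, that would mean the candidate recovering during the poly(I:C) day, CXCL10 coming out similar in both groups, and a real brake being crossed off your list.

In breast cancer cells, transfected poly(dA:dT) can restore an shRNA-silenced transcript in that time. It can do so without changing expression in controls, so the stability in your ordinary fibroblasts doesn't settle things. Since the mechanism is unknown, I can only suspect that siRNA and poly(I:C) might behave similarly.

To find out, include mock and poly(I:C) wells for both control and targeting siRNA, and measure the candidate in the very RNA you use for CXCL10. Add a blot if you can. If knockdown has shrunk in the stimulated wells, don't accept flat CXCL10 as an answer. Repeat with CRISPR disruption or a selective inhibitor.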